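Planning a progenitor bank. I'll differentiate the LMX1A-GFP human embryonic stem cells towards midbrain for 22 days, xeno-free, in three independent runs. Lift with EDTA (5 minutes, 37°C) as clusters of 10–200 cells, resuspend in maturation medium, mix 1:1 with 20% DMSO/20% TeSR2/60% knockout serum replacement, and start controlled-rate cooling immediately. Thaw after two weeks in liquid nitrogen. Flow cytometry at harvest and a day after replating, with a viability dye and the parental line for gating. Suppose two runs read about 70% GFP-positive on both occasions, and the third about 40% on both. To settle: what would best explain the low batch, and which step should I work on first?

Let's draw the timeline: differentiate, lift, measure, freeze, thaw, measure. The 30-point gap is already there at the first measurement, so DMSO exposure, cooling and thawing can't have caused it. Each run also keeps its percentage, which argues against selective loss of GFP-positive cells during banking, although it doesn't tell us total recovery.

Now suppose we blame differentiation and turn out to be wrong. What would the viability dye and parental line have missed? Both measurements come after the EDTA lift, so we could have left positive cells on the plate or strained them out as clumps before flow. But going from 70% to 40% means losing about 70% of the positives while keeping every negative. That is severe selection for a procedure that worked in the other two runs, and we would expect obvious residual patches or a poor yield.

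Could the reporter have gone quiet in correctly patterned cells? It would have to fail in over 40% of them, in just one run of the same line. That is unlikely too, and staining a thawed aliquot for LMX1A would check it. Adding FOXA2 and OTX2 would help show what the batch became.

So our best explanation is run-to-run variation in differentiation, with the third run making fewer LMX1A-positive progenitors. We should work first on induction and early patterning, particularly starting cell condition, seeding density, and the dose and timing of WNT and SHH activation. We can keep the freezing protocol and use harvest GFP to decide which batches to bank.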